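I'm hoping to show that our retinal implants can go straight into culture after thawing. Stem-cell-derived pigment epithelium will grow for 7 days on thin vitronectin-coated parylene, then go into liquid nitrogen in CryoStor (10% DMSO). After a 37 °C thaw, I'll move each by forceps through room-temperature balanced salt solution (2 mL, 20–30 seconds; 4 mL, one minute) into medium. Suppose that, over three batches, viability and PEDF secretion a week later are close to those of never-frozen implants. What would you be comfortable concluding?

The DMSO leaves the vial in two places: the liquid clinging to the implant and forceps, and the cells themselves. Parylene absorbs very little. Taking a rough carryover of 10 µL per transfer, 10% DMSO becomes about 0.05% in the first rinse and about 0.0001% in the second. The intracellular portion leaves more slowly, but it has only a monolayer to cross, and much will escape over 80–90 seconds. Even if a generous 1 µL of cells retained their entire load, release into 2 mL of medium would give only about 0.005%, some twentyfold below the 0.1% routinely tolerated in culture. Residual DMSO is therefore too small to change the conclusion.

The cells follow the same route, and some could be left behind through osmotic swelling, forceps damage or delayed death. Detached cells would be missed by a viability stain at one week, and survivors could partly fill the gaps. PEDF provides a check, because it passes from the remaining cells into the medium: with matched volumes and collection times, a large lasting loss should reduce the output per implant. Similar secretion and viability together make such a loss unlikely, although they do not exclude a brief early setback.

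It would be reasonable to conclude that, across these three batches, implants can be thawed, rinsed twice as described and placed directly into culture, with viability and PEDF secretion at one week close to those of never-frozen implants. No longer washout is indicated. The claim covers recovery in culture by those two measures, while performance immediately after thawing or after implantation remains a separate question.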